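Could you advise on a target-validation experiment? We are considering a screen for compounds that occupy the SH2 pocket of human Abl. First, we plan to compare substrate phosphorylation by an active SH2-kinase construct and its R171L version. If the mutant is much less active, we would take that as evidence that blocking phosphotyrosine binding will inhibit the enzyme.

The usual approach equates a pocket mutant with a blocked pocket, but Abl's SH2 domain also activates through direct contact. In Fes, pocket mutation R483M shifts NMR signals on the isolated domain's activating surface. That isn't established for Abl, whose interface differs, so start by mapping ligand-free HSQC differences between wild-type and R171L SH2 domains onto it. Then compare both enzymes' initial rates on a short unprimed peptide without SH2 ligand, matching amounts and activation-loop phosphorylation. If R171L still lags, try another pocket substitution before committing to the screen.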